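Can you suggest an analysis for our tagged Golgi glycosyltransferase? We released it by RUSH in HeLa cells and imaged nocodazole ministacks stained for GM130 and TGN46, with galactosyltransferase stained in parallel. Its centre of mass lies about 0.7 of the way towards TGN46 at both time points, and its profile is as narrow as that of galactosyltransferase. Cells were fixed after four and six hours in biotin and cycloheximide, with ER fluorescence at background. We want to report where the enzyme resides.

You can use the ordinary centre-of-mass analysis. An intermediate position becomes misleading when protein is still arriving from the ER, typically 25–40 minutes after release. A cis pool and a pool in the trans-Golgi network (TGN) can then average to an apparent trans-Golgi location. Your cells were chased for hours and the ER is empty, so there is no incoming wave to pull the value backwards. The narrow, stable profile also fits a single pool.

1. Subtract background and correct the chromatic shift between channels using multicolour beads.

2. Select isolated, unsaturated ministacks seen from the side, with GM130 and TGN46 clearly separated. Choose them from the marker channels so that the enzyme's position cannot influence selection.

3. Calculate each channel's centre as Σfᵢxᵢ, where fᵢ is the fraction of its intensity at position xᵢ along the stack axis.

4. Normalise the enzyme's position as (enzyme − GM130)/(TGN46 − GM130). Treat galactosyltransferase in the same way to obtain a trans-Golgi reference.

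5. Plot the values for individual stacks, then summarise by cell and by independent experiment. Give the mean and its uncertainty for each time point, together with the profile widths.

6. Compare the enzyme with the reference. If their coordinates match, report that the tagged enzyme resides at the trans-Golgi, at the resolution of light microscopy.

Laboratories have had mixed results in placing proteins on the trans side of the Golgi, so check the assignment against your own reference measurements and confirm that it holds in both dim and bright cells. You do not need a longer chase, immunogold labelling or a furin cleavage assay to report this position.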